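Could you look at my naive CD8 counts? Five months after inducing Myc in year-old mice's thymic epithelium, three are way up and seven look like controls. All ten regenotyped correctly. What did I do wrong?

Probably nothing. Inducing Myc at this age regrows the thymus in only roughly a third of mice, even with equally good expression, for unknown reasons.

Thymus size by ultrasound, calibrated against cellularity, is the quickest check. If only those three are enlarged, keep all ten in the analysis, showing enlarged and unenlarged mice separately as well as pooled. Next time, induce at least three times the number you need and scan before any challenge.

Other possibilities:

- The thymus may have grown without raising peripheral counts much. Repeat the bleed with counting beads, gating CD44-low, CD62L-high cells. Real output should lift naive CD4s too.
- Induction may have been weak or silenced. Check whether the three share a cage, sex, parent or transgene zygosity. Change doxycycline delivery only if epithelial Myc expression is low at harvest.
- Less likely, the three have abnormal expansions, so check for skewed TCR Vβ usage or circulating double-positive cells.

Watch for labored breathing from overgrowth meanwhile.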